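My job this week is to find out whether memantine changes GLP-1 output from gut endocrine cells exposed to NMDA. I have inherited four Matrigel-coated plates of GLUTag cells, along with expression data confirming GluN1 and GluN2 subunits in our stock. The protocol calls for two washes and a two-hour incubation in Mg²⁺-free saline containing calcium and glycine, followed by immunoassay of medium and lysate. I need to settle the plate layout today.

Is there any reason to change the buffer? There would be if these wells held established primary crypts. Those can lift off rapidly without Mg²⁺, even with calcium present, and the depleted lysate then exaggerates percentage release. For them I would keep Mg²⁺ unless a pilot showed that they stayed attached with less.

My plates hold GLUTag cells, though, which keep normal viability and basal secretion without Mg²⁺. Leaving it out relieves the channel block at resting potential, which is just what my question requires. I will follow the protocol as written.

Each plate gets replicate wells of vehicle, NMDA, memantine, and NMDA with memantine. Glycine will be matched across those groups. Because antagonist effects can depend on its concentration, I will run two plates at 10 µM and two at 300 µM. After the usual look under the microscope, I will spin the supernatants, lyse the cells, and calculate 100 × supernatant / (supernatant + lysate) from the GLP-1 amounts. My comparisons will be two-sided, since blocking the receptor could raise or lower release.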